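What else ends up in the number you record? Genome researchers have to ask this when they discard mammalian reads from a mixed sample and call the leftovers bacterial. Repetitive host DNA is left over as well, so they have less bacterial coverage than they think.

People recording sodium channels must ask it too. The peak they attribute to a fleeting current may belong to a slower one, probably from channels recovering and opening again. In both fields, the label is narrower than the measurement. That brings me to your project.

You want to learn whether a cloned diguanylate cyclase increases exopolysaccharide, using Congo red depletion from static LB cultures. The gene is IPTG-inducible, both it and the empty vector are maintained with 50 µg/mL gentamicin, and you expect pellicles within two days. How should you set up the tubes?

You will be calling all vanished dye "bound", much as those leftovers were called bacterial. If selection continues into the assay, you acquire your own slow current, a signal that needs no polysaccharide: gentamicin can precipitate Congo red, probably by pairing with its negative charges. Binding would be overstated, and a blank cannot be trusted to fix it, because cells may change the precipitation.

So let selection end with the overnights. Pellet them, resuspend in plain LB, and inoculate at OD600 0.05 with IPTG and 40 µg/mL dye. Check plasmid retention at the end by plating dispersed cultures with and without antibiotic, but keep gentamicin out of every tube containing dye, controls included.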